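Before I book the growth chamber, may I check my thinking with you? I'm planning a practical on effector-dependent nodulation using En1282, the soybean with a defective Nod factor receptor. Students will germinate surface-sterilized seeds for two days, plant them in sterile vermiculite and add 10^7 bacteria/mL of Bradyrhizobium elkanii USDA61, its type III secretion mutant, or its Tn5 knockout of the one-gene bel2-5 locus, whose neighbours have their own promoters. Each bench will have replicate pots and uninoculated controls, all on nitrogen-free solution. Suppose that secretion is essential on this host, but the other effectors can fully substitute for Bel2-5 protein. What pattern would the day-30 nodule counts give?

You would see nodules on the USDA61 plants, about as many on the bel2-5 knockout plants, and none or almost none with the secretion mutant. The uninoculated controls should have none.

En1282 cannot respond properly to Nod factors, so the usual route to nodulation is closed, and the bacteria depend on delivering effectors into root cells. Wild-type USDA61 can do that. The secretion mutant still makes Nod factors, but they are of no use on this host, and its effectors stay undelivered. The knockout has a working secretion system and lacks just one of its cargo proteins. If the others fully substitute, as you suppose, losing that protein costs it nothing in nodule number.

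With a Tn5 insertion, I do ask myself whether it could also silence downstream genes and lower the count for a reason unrelated to Bel2-5. For that, a gene needed for nodulation would have to depend on transcription running through the insertion site, as happens in an operon. Here bel2-5 stands alone and its neighbours have their own promoters, so there is no reason to expect a polar effect, and the prediction holds.

Thirty days is enough for nodules to be counted by eye on washed roots. Numbers will vary from plant to plant, so the wild-type and knockout means won't be identical, but their ranges should overlap, with neither consistently ahead across benches. Both should stand clearly above the secretion mutant. On nitrogen-free solution, the plants without nodules will also tend to yellow as their seed reserves run out.

Your students would conclude that nodulation of En1282 requires type III secretion, while Bel2-5 is individually dispensable. The design can show that pattern, so go ahead and book the chamber.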